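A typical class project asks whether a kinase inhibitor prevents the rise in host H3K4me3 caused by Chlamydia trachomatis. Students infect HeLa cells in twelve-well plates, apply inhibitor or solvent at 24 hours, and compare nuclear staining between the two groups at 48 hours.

Apply the inhibitor without changing the medium. Feeding at 24 hours itself prevents some of the later hypermethylation, so refreshing both groups keeps them comparable but silently shrinks the effect under study. Instead, remove about 100 µL from each well, mix in concentrated inhibitor or solvent, return it and rock. Always leave some infected wells untouched, and give others fresh medium only, with uninfected equivalents throughout. Comparing untouched wells with the fed wells reveals the loss, and comparing them with solvent wells tests whether your dosing avoided it.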